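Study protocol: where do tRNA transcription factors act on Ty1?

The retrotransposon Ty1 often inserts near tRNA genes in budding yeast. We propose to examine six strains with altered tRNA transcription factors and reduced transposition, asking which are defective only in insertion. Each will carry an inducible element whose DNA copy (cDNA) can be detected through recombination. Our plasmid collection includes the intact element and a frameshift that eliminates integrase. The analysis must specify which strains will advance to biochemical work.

Ty1 requires integrase protein to make cDNA, so an element lacking it is defective before insertion is ever attempted. A host that matched our frameshift could therefore have a serious early defect. We will add an active-site mutant intended to preserve the protein while removing catalysis.

The two kinds of control also differ for plasmid-expressed Tf1 in fission yeast, where the frameshift leaves roughly half of normal recombination and stable dead integrase roughly two-thirds. We will measure Ty1's values afresh, as follows.

1. We will run intact, frameshift and active-site elements together in the parental strain, with a single reporter and no fewer than three independent isolates each.
2. We will confirm background transposition for both mutants and normal integrase abundance for the active-site mutant.
3. We will induce controls and candidates in liquid for the same period and calculate recombinants per viable cell, normalized to the intact element in the parent.
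4. We will adopt the active-site baseline if it is reproducibly higher, and derive the acceptance margin from replicate variation.
5. We will immunoblot all six strains for integrase and the structural protein Gag, setting aside any in which either is at or below half of normal.
6. We will measure cDNA in strains below the margin before attributing their scores to an earlier step.

**A collaborator asks, "How much weight will that new control bear, and what do we do if it misbehaves?"**

Once validated, it shows how much recombination survives a catalytic block in our assay. It cannot prove where a host factor acts. If its integrase is unstable, we will first try another active-site substitution and repeat the validation. If its recombination is too low or variable to support a cutoff, we will measure cDNA directly in all six strains and advance those with normal cDNA, Gag and integrase.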